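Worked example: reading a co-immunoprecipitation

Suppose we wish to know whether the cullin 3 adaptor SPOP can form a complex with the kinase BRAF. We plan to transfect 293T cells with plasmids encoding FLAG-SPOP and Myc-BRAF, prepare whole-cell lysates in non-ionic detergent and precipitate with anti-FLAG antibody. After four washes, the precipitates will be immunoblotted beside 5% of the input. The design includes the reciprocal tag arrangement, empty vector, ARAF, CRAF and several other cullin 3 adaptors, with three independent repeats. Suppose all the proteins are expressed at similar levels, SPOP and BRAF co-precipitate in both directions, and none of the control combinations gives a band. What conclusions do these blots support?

The empty-vector control shows that recovery depends on the bait, and the reciprocal arrangement argues against an effect of one particular tag. Because expression is similar throughout, the negative results with ARAF, CRAF and the other adaptors are meaningful.

Could overexpression have forced the association? High concentrations do favour weak binding, but the related proteins were equally abundant and did not co-precipitate, so general stickiness is a poor explanation. Natural abundance would matter if we were claiming how much complex exists in untransfected cells. Our question is whether the proteins can associate, and this design answers it.

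Co-precipitation from a lysate allows for a bridging partner, so it does not establish direct contact, and these blots do not measure ubiquitination or degradation.

We conclude that SPOP can form a complex with BRAF when the two are coexpressed in 293T cells. The association is reproducible, survives washing and is selective for BRAF over ARAF and CRAF, and for SPOP over the other adaptors tested.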